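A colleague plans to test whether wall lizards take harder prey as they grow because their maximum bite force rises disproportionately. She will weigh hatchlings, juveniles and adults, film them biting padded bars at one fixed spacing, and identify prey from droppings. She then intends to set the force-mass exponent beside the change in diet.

The plan should account for gape. Fixed bars probably open hatchlings' jaws wider, which could distort the exponent. Record angles, add other spacings, and divide each force by its modelled fraction of peak, using lizard muscle parameters. Because the correction can itself bias the slope, compare a constant optimum angle, size-specific optima, and a constant optimum with size-dependent stress. Keep the simplest best predictor if the exponents agree, or if one model clearly wins on withheld bites and peaks within the tested gapes. Otherwise, carry the whole range of exponents into the diet analysis.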